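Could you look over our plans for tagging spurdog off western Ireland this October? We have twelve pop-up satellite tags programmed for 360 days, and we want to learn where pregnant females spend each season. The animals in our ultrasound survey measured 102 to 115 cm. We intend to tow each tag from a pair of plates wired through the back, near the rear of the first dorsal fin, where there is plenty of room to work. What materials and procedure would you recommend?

Make one change before anything else: bring the plates forward until the front wire passes through the cartilage at the base of the first dorsal spine. At your proposed site, the wires would sit in thin muscle and can slowly travel out of it. You could lose many of the tags around April or May. Even a mount that reliably lasts six months cannot be assumed to last twelve.

1. Before the trip, dissect a spurdog as large as those you will tag. Locate the cartilage and check its clearance from the vertebral column, because I cannot give you an established depth.
2. Prepare plastic plates measuring about 45 × 10 × 2 mm, backed with 3 mm silicone pads. Use 0.8 mm stainless steel wire, and make the harness from 1 mm braided nylon.
3. Find the spine on the leading edge of the first dorsal fin. Lay a plate on either side below the fin, lining up the forward holes with the spine's base.
4. Send the forward hollow needle from one flank to the other, through the cartilage where the spine originates. You should meet more resistance than muscle gives. Stay out of the hard spine and above the vertebral column.
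5. Insert the rear needle one hole spacing behind and parallel, through the muscle beneath the fin. Feed the wires through and fix the plates.
6. Adjust the loop so that the tag streams clear of the fin, without spare line that could become entangled.
7. Afterwards, sort early endings into shedding, recapture, sensor failure and constant-depth release, which can mean death. List silent tags as unknown. Recover tags wherever you can, since an early one with plates and harness attached suggests tissue pull-through, and look for wire migration in any recaught shark.

That last step matters because the evidence is sparse and does not fully separate placement from body size or locality. Your large pregnant females are a good fit for the method, but it is untested on smaller sharks or beyond a year.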